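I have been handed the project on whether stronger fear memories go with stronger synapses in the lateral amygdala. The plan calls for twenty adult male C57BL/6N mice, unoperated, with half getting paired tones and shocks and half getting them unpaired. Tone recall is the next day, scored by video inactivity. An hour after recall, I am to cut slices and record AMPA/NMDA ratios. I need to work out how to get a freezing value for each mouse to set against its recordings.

The recordings come from slices, after all the behavior is over. That matters, because pairing electrophysiology with freezing would otherwise give me pause. Adult males of this strain carrying a W2100 wireless transmitter move with difficulty and hold still with the device against the floor or wall, nose lowered or head askew. Rest and freezing look the same in those positions, and an inactivity threshold adds them together. If my mice were going to wear something like that, I would film a few with and without it before starting.

But mine go into the chamber with nothing on their heads. They have no device to prop, so I have no with-and-without comparison to make. A separate behavioral cohort would only throw away the mouse-by-mouse pairing that I need.

So the job is the ordinary one:

1. I will fix the camera position and lighting, and check the motion threshold against a few clips scored by eye. I will set a minimum bout of one second and keep those settings for every animal.
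2. I will condition the paired and unpaired groups with equal numbers of tones and shocks, interleaving the groups and staggering start days so that each mouse can be sliced on time.
3. I will test recall the next day in a different context, with a quiet baseline before the first tone.
4. For the baseline and for each tone, I will calculate percent freezing as 100 times the seconds frozen divided by the seconds in that period, then average across tones.
5. I will cut slices an hour later and record blind to group and score.
6. I will average the cells from each mouse, compare groups, and examine the relation between ratio and freezing with group taken into account, treating the mouse as the unit.

I am going ahead with standard video scoring in the same twenty mice that supply the slices.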